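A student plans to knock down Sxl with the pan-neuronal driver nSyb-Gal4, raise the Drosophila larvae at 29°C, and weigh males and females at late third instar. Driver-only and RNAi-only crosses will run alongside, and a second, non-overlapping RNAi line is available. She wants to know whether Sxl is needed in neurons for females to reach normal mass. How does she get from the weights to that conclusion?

A knockdown larva's mass reflects its sex, age, rearing conditions and genetic background, together with loss of the gene wherever the driver is active. Once controls account for the other influences, the remaining difference belongs to the driver's cells as a group.

Trouble arises when that group is given a name it doesn't fit. In third instars, VGAT-Gal4 and Gad1-Gal4 cover different, only partly GABA-positive populations, and just the former includes the insulin-producing cells that regulate growth. Matching results from those drivers therefore cannot establish a GABAergic requirement.

Here the driver is pan-neuronal and the claim concerns neurons in general. Insulin-producing cells are neurons, as are the alternative candidates. The conclusion is the same whichever of them contributes, so the ordinary design is sufficient.

1. Cross nSyb-Gal4 to each RNAi line. Cross the driver and each RNAi line separately to the matching background stock, so that effects of the insertions can be recognised.
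2. Collect eggs over a short window and transfer equal numbers of newly hatched larvae into several independent vials per genotype, using one batch of food at 29°C.
3. Stain brains from knockdown and control females for Sxl to confirm depletion.
4. Collect wandering third instars, matching developmental stage so that a delay isn't mistaken for reduced size.
5. Sex them by gonad size, then rinse, blot and weigh them blind to genotype.
6. Calculate mean mass for each sex in each vial, and treat vials as the replicates.
7. Compare each knockdown with both parental controls within each sex. Express the change as 100 × (knockdown mean − control mean) / control mean, with a confidence interval.

If females carrying either RNAi with the driver are lighter than both their controls, she should report that Sxl is required in neurons for normal female larval mass.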